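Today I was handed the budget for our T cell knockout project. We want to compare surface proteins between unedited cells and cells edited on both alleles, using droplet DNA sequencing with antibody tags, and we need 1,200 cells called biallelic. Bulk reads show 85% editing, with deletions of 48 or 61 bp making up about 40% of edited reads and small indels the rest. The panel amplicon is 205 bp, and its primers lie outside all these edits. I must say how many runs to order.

Each genotype comes from amplifying one cell's DNA in a droplet and filtering its reads, typically requiring ten reads and a 20% allele fraction. An allele that is recovered weakly can vanish there. Deletions beyond about 40 bp in short amplicons are at risk despite intact primer sites, and mine leave 157 and 144 bp, both below the rough 170 bp warning line.

I should therefore expect only the small indels to register: 0.85 × (1 − 0.40) = 51% of alleles. Ordering for 85% could leave us badly short, since a biallelic call needs both edits to be seen. Edited cells could also slip into my unedited group and blur the protein comparison.

Support for this effect is limited, so I will draft the budget on 51% and order one pilot first. I will compare its deletion lengths with bulk reads from the same cells, and measure the biallelic fraction and genotyping rate. The cells required are 1,200 ÷ (biallelic fraction × genotyping rate). Supposing those were 0.25 and 0.80, I would need 6,000 cells, which I would divide by our yield per run.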